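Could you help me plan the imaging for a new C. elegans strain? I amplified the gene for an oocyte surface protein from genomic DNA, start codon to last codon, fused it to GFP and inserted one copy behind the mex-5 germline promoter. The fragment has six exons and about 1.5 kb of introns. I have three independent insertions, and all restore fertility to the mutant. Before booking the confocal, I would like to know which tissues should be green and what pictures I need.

Expect green oocytes, and be ready for a green intestine as well. Starting from the promoter's pattern and narrowing it by translational control can predict too few tissues, because native introns may carry enhancers. Even a single-copy germline construct encoding an oocyte protein can be expressed in the gut, possibly through intronic sites for GATA factors, which drive intestinal transcription. That explanation is unproven, and how often or how strongly this happens is unknown, so check your own lines.

1. List all the native sequence you kept, including the five introns and any untranslated regions.

2. Scan both intron strands for sites of tissue-defining factors, especially GATA factors. Chance gives about 2Lp matches, where L is total intron length and p is the match probability per position for your base composition. If p is 1/1,000, you expect three. Hits only suggest tissues to add to your prediction.

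3. Image whole animals, adding an exposure long enough for dim tissues. This matters most, because pictures cropped to the gonad cannot answer your question.

4. Test any gut glow before calling it autofluorescence. Image age-matched untagged worms identically, subtract their mean intestinal intensity, and compare the remainder with the variation among those controls. An excess that is specific to the GFP channel and recurs across your insertions is probably real.

5. If its source matters, look for transgene RNA in the intestine to distinguish local expression from imported protein. Then compare mutated sites or synthetic introns at the same locus. If the signal persists, examine the promoter, untranslated regions and insertion site.

6. If you need germline-only expression, consider rebuilding from cDNA with synthetic introns, and image that version too.

Restored fertility shows that the fusion works. To assign its action to the germline, remove any extra expression and confirm that rescue persists. To say whether the native gene is expressed in the gut, examine the endogenous product.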